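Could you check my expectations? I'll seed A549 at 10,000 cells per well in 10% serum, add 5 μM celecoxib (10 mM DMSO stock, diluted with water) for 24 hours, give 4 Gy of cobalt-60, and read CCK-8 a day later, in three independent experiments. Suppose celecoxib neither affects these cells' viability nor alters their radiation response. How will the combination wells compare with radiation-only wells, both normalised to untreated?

I'll start by following the stock into the well. Going from 10 mM to 5 μM is a 2,000-fold dilution, leaving 0.05% DMSO in the combination wells. Could that alone lower the signal and mimic sensitisation? A549 cells generally need roughly 1% or more to suffer appreciably over two days, about twenty times this level, so I don't expect it to. A matched vehicle addition would cover both the solvent and the small volume of water.

Some celecoxib could precipitate in the water dilution, and much will bind serum albumin. Both reduce free drug, which would matter when interpreting a real negative result, but neither creates a difference if the drug is inactive as supposed.

From there, I have the same number of cells receiving the same radiation dose and reducing WST-8 to soluble formazan at the same rate. Dividing both readings by the same untreated value preserves that equality.

So I expect the combination and radiation-only wells to match within experimental scatter, with a ratio near 1. Both will probably be only modestly below untreated, at roughly 80 to 100%, because a day after 4 Gy most A549 cells remain metabolically active, even those that will never form colonies.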